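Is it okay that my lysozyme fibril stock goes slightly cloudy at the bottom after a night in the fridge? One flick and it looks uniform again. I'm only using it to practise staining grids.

Yes, that's fine. Lysozyme fibrils tangle into loose clumps that settle overnight, and cloudiness that disappears with one flick is just what you'd expect. Keep the stock in the fridge, since freezing can break up and clump the fibrils, and mix it gently just before taking a sample.

For practice grids, dilute a little to about 0.1 mg/mL in the solution the fibrils were grown in, and try a fivefold further dilution alongside. Put 3 to 5 µL on a freshly glow-discharged carbon grid for a minute, blot from the edge, and touch it to two drops of water. Stain with 2% uranyl acetate, or your facility's substitute, for 30 to 60 seconds, then blot and let it air dry. The washes matter most if there's phosphate in the sample, because it precipitates uranyl stains.

If you see dense mats with empty carbon between them, pipette the diluted sample up and down more thoroughly or give it a few seconds in a sonic bath. If there's very little on the grid, let it adsorb for longer or dilute less.

It's worth varying the final blot across three or four grids while you have material to spare. Leaving a barely visible film of liquid usually gives the best result, with pale fibrils outlined against a smooth grey background.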